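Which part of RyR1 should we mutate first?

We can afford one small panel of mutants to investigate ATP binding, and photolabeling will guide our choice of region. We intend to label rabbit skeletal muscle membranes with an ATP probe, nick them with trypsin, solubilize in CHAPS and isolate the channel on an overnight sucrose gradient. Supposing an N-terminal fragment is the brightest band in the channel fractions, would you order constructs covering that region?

I would wait, because a strong candidate may be largely absent from that lane. The heavily labeled 70-kDa C-terminal fragment is known to stay mostly higher in the gradient after 5 minutes of trypsin at 1:1000, solubilization in 2% CHAPS and 17 hours through 5–20% sucrose. The remaining channel sediments like intact RyR1, so nothing about its position warns you. Overlapping fragments in the peak don't make up the missing label.

Build your ranking this way.

1. Label membranes with and without excess ATP, and save some of each undigested.

2. Digest and solubilize the rest, setting aside an input sample before spinning. Collect all fractions and resuspend the pellet.

3. Run the same proportion of input, peak, combined other fractions and pellet on one gel, beside their ATP-competed partners. This comparison matters most, because it reveals which candidates the peak underrepresents.

4. Follow any depleted competable band through the individual fractions and identify it, for example by N-terminal sequencing. The calcium pump carries ATP-competable label in the same part of the gradient, so competition and location could lead you to the wrong protein.

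5. Measure each fragment where it lands. Its specific labeling per unit protein is (label/stain without ATP) − (label/stain with ATP).

6. To estimate shares of total label, try summation first. With detection in its linear range, subtract the competed signal from the uncompeted signal for each band, divide by the proportion of that fraction loaded, and add across fractions and pellet. Divide each fragment's sum by the total for all RyR1 fragments, and check that total against an equivalent amount of undigested channel.

Choose the region for mutagenesis from this complete map, with the shed C-terminal material included, and order the constructs then.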